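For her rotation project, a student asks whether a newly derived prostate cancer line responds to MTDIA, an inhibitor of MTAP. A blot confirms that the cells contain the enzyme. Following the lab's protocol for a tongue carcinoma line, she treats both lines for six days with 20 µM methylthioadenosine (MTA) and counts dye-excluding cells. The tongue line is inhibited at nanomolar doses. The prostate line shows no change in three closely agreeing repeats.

**1. What can she conclude about the new line?**

Its sensitivity is still an open question. Prostate cells can appear indifferent for six days and have a nanomolar IC50 by the twelfth. The tongue line proves that the reagents are active, while repeating a short assay merely reproduces the same short exposure.

**2. Which experiment would answer her question?**

She should treat for a minimum of 12 days, combining widely spaced doses from around 1 nM with 0, 10 and 20 µM MTA. Cultures need new medium and additives every 48 hours, plus counting and roomier vessels every fourth day. After adjusting for cells removed, she finds the dose leaving half as many cells as the same MTA level alone. A falling IC50 calls for more time, and an erratic one for a repeat. Only a consistently flat course justifies exclusion or use as a negative comparator.

**3. Could another blot save her the wait?**

No. Higher MTAP around day 4 would hint at early compensation, but the evidence is correlative and comes from few lines. She needs the later counts whatever the blot shows.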